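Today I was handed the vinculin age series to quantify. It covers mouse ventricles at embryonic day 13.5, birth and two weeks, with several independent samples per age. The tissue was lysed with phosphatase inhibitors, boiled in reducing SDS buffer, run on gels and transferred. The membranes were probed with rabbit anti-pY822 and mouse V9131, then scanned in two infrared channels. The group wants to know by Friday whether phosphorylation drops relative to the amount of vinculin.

Can I trust V9131 as the denominator? In fixed sections of young mouse heart it misses the cytoplasmic pY822 puncta, possibly because the protein's conformation hides the epitope. But these samples were boiled in SDS and separated on gels. The protein has been unfolded and stripped of its partners, so that concern doesn't apply, and ordinary band normalization is right.

I'll confirm that both channels are unsaturated and within their linear range, then box the vinculin band near 120 kDa consistently across lanes. After subtracting local background in each channel, I'll divide the pY822 band by the V9131 band from the same lane. To combine membranes, I'll scale the ratios to a sample or age group present on all of them.

I'll plot one point per independent sample and compare ages. I expect a decline by two weeks, but the scans will decide that. The axis will read "relative pY822/total vinculin," since two uncalibrated antibodies cannot give an absolute percentage. Nothing here calls for extra staining before Friday.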